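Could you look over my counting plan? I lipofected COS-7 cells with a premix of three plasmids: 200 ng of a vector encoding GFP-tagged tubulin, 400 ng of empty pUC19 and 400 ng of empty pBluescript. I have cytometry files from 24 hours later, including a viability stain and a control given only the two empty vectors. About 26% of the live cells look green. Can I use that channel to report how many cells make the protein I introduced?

Yes, you can. A single color becomes misleading when cells must express several separate plasmids, since premixing does not ensure joint expression and only about half of expressing cells may show all of three. That calls for a reporter on each. Your pUC19 and pBluescript are just carrier DNA, however, with nothing the cells need to express, and GFP is attached to the only protein of interest. Gate live singlets, set the green threshold with your empty-vector control, and report the percentage above it as detectably expressing tagged tubulin.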